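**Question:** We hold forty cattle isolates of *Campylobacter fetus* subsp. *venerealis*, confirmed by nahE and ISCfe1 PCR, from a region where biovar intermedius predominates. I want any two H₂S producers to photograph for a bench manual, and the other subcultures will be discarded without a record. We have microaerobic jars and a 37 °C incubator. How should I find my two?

**Best answer:** Any quick screen imposes a cutoff, and a cutoff lumps whatever is slow with whatever is unable. With the usual lead acetate test, about a fifth of intermedius isolates are still negative at 72 hours, and could be mistaken for the non-producing biovar venerealis.

That may well happen in your jars. But you need only two producers and will conclude nothing about the rest, so overlooking a few costs you nothing.

Inoculate cysteine medium, suspend a lead acetate strip above it, and incubate microaerobically at 37 °C in a sealed jar with an uninoculated control. At 72 hours, check that the control is white and photograph two blackened strips.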